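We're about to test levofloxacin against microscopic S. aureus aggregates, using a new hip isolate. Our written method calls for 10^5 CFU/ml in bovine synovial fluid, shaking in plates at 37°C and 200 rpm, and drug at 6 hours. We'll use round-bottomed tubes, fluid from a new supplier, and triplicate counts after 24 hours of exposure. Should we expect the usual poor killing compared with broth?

You're borrowing a time from one setup to obtain a physical state in another. Elapsed time stands in for state only while the process runs at the same pace, and new materials or mixing can alter the pace.

Your 6 hours is shorthand for aggregates of 5–30 µm, with visible clumps following at around 9. Experience across labs is uneven, though, and some setups give clumps in 1–2 hours. With a different isolate, fluid and vessel, you could be early or late. Killing will probably be poorer than in broth either way, since synovial fluid alone reduces susceptibility. You could thus get just the result you expect and attribute it to a size you never tested.

Make size your criterion for adding levofloxacin. Run the new combination without drug, look over the whole tube hourly, and take SYTO 9 confocal images on either side of 6 hours as well as at 6. Dose when most cells sit in 5–30 µm aggregates and nothing is visible by eye, restarting with a shorter incubation if clumps get there first. Since clumps occur in infected joints too, let another set of tubes reach that stage and test it before saying how levofloxacin performs against aggregates overall.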